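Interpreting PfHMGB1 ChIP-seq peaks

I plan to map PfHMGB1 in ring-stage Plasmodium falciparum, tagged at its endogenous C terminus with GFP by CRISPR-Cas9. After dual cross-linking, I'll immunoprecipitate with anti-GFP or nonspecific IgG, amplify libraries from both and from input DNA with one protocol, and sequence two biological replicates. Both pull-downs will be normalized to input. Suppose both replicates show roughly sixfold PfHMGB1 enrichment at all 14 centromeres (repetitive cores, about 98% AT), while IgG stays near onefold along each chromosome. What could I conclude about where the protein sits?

ChIP-seq measures how often a sequence is recovered with a protein, relative to how often it appears in the starting chromatin. The read count also depends on how well that sequence fragments, amplifies and maps. Repetitive DNA at 98% AT amplifies poorly and can be hard to align, so it is reasonable to ask whether the centromeres could give false peaks.

For that to happen, the bias would have to favour centromeric DNA in the anti-GFP libraries about sixfold over input while leaving IgG unaffected. All your libraries go through the same amplification, so sequence effects largely cancel in the ratio. If low input coverage were inflating the ratios, or centromeric chromatin were simply sticking to beads or antibody, IgG should rise at the same sites, and it stays near onefold. Random noise from sparse reads would not give similar peaks at all 14 centromeres in both replicates.

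You could therefore conclude that tagged PfHMGB1 is preferentially associated with the centromeres of all 14 chromosomes in ring-stage parasites. Because it is expressed from its own locus, this is a reasonable guide to where the native protein sits. Report it as roughly sixfold enrichment over input, with the IgG track alongside. The position is resolved to about the size of your chromatin fragments, and since dual cross-linking also captures protein partners, the association could be either directly with DNA or through a centromeric complex.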